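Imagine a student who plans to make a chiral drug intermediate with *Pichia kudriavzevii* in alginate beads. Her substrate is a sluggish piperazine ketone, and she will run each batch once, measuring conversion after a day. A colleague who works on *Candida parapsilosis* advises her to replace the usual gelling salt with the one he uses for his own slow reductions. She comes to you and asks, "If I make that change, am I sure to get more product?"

His salt is zinc chloride, and he has good reason to use it. If he stays with calcium, he finishes the day roughly ten to thirty percentage points lower in conversion. So does the change work? For *Candida parapsilosis* WY12, on a narrow range of slow piperazine ketones, yes. Fresh zinc beads go further, even after twelve hours in a bath you might have expected to ruin the cells.

For her *Pichia*, it is not assured. Perhaps zinc helps a reductase, or perhaps it makes the cells or gel leakier. Those are guesses, so they can't predict what another yeast will do. She should make both kinds of bead.

Here is how. She stirs 0.8 grams of sodium alginate in 40 milliliters of water at 50 °C for an hour, cools it, and mixes in 4.0 grams of lyophilized cells in 20 milliliters of water for an hour more. Half goes dropwise into her usual calcium bath, and half into chilled 2% weight-per-volume zinc chloride, making beads 1.5 to 2.0 millimeters across. They cure for twelve hours, and each lot gets three 100-milliliter washes of 50 millimolar Tris, pH 7.5.

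Next she shakes three flasks of each at 30 °C, with cell mass and pH matched. She uses 300 milligrams of wet beads per milliliter of 25 millimolar Tris, pH 7.0, with 10 millimolar ketone and 4% isopropanol by volume. And it must be her own ketone! An easy one can bring both lots to the same plateau and conceal the difference. She measures conversion at two, four, eight and twenty-four hours, and enantiomeric excess at the finish.

If nothing converts, then she tries an easy ketone, remaking any inactive beads or changing catalyst if both lots are active. If zinc merely ties or falls behind, she keeps calcium. If it wins by more than the scatter among flasks, with selectivity intact, she arranges zinc disposal and takes her colleague's advice.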